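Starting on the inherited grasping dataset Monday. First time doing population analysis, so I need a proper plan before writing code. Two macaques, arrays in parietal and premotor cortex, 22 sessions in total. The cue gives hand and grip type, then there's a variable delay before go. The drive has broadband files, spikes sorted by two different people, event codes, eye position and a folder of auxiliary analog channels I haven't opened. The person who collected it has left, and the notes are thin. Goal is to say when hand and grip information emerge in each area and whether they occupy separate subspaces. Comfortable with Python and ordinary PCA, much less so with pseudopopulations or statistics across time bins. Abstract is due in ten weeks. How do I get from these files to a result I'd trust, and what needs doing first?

Spend the first two weeks auditing, starting with those auxiliary channels: any EMG, force or motion signals could reveal tiny movements masquerading as planning, even in accepted trials. Try decoding hand and grip from them during cue and delay, per monkey, comparing cross-validated accuracy with shuffled labels. If either decodes, flag its neural onset as possibly movement-related and check whether the other monkey shows that tuning without informative motion. Without such traces, say that small movements remain unexcluded.

Verify event timing, trial counts and whether hand was blocked. Compare the sorters, switching to uniform threshold crossings if they differ much.

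In weeks three to five, decode hand and grip from spikes per session using cross-validated linear classifiers in 100 ms trailing windows, aligned to cue and excluding post-go data. Cluster-based permutation tests handle multiple bins. Compare onsets using time to half peak, matching unit counts and bootstrapping sessions within each monkey.

Use weeks six to eight for subspaces, comparing the hand-grip alignment index against split-half estimates within each variable. Build pseudopopulations only if single sessions are too weak, since arrays resample neurons. Keep two weeks for writing.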